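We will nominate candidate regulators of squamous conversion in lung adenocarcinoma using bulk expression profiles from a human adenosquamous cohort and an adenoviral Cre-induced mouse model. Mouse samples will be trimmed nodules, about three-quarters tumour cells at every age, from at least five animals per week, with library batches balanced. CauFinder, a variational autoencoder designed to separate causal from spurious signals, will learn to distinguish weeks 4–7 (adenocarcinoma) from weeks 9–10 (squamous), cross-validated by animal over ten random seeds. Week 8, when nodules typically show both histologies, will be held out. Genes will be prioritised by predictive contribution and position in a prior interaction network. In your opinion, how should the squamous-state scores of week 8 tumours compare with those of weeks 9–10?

A cancer cell in a week 8 nodule may still be running its adenocarcinoma programme, may have switched to a squamous programme involving p63 and keratin 5, or may express parts of both. Changing lineage takes days, so the minutes spent in excision and trimming can induce stress transcripts but should leave its identity intact. On lysis, its RNA joins that of its neighbours. A nodule containing both histologies therefore supplies both signatures, with less squamous RNA than a fully converted nodule.

Stromal and immune cells also contribute RNA, raising the possibility that the model learns cell proportions. To overturn the expected ordering, those differences would have to outweigh the large expression changes of a lineage switch. Here tumour content stays near three-quarters at every age, and library batches are balanced. The remaining quarter could change in composition, for example by gaining neutrophils, and put some genes on the candidate list, but it is unlikely to override the tumour signal in the overall score.

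Week 8 tumours should therefore score lower on average than those from weeks 9–10, and higher than those from weeks 4–7. Their scores will probably be more dispersed, following each nodule's squamous share, with mostly converted nodules overlapping the late group. The average need not fall halfway, since classifier scores can saturate. An intermediate score would fit the mixed histology, although it would not by itself show that individual cells are in transition or that the ranked genes cause conversion.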